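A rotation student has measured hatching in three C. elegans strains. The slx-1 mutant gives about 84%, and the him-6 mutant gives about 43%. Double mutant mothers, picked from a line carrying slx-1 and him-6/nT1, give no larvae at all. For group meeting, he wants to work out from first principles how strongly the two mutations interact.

Independent survival probabilities multiply, predicting 0.84 × 0.43 ≈ 0.36. Interaction strength is observed viability divided by this product. However, the numerator reflects both genotype and stock history, because the parental balancer can matter even in homozygotes lacking it. More eggs cannot separate those contributions.

He should therefore build slx-1/hT2; him-6 and score broods of first-generation homozygotes. Expect about 15–20% hatching, which moves the ratio from zero to roughly one half. The cause is unknown and background may contribute, so he should report both routes and check with unbalanced propagation and a second allele.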